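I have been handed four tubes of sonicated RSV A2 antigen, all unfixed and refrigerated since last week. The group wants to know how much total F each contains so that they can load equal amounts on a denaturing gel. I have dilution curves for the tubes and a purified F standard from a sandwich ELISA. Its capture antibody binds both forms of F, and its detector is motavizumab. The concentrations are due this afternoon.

Would this handling matter? It would if anyone needed prefusion F, which becomes scarce on unfixed A2 particles after sonication or a few refrigerated days. Then I would request a gentle, fresh harvest for immediate use or carefully titrated fixation.

But I am measuring total F for a denaturing gel, and both my antibodies recognize it before and after refolding. These tubes will do. I will subtract blanks, interpolate within the standard's linear range, multiply by each dilution factor, and report the concentrations with the volumes needed for equal loading.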